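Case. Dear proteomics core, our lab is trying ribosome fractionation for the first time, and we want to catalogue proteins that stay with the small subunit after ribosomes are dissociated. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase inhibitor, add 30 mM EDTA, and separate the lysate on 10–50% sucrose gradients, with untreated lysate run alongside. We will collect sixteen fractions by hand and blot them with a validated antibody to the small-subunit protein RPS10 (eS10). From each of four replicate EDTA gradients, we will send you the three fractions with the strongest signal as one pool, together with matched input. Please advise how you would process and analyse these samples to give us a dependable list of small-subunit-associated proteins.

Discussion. Before choosing a digestion method, I need to work out what will be in the tubes they send. In 10 mM magnesium, the ribosomes leave the cells intact. Adding 30 mM EDTA removes essentially all free magnesium, which separates the subunits but also loosens their RNA folds and can release proteins. The particles then sediment more slowly than native subunits, so the untreated gradient cannot simply supply the right fraction numbers.

Now I follow eS10, since it alone decides what gets collected. I know it as a small, late-assembling protein on the beak of the subunit, an exposed position that depends on properly folded RNA. There is a real risk that EDTA releases it. If so, it stays near the top while the remaining particle moves down, and the three strongest fractions contain mostly soluble cytosol. The antibody would be working perfectly, all four replicates would agree, and comparison with input would still yield a convincing list of the wrong proteins.

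Would the untreated blot catch this? It could expose a shift, but newcomers expecting EDTA to move everything upwards might read that as success. RNA degradation worries me less with inhibitor present, and imprecise hand collection should mainly blur the peak, without relocating it.

Even the correct fractions will carry unrelated assemblies of similar sedimentation rate, such as proteasomes. Enrichment over input cannot distinguish those from passengers on the subunit, and pooling discards the peak shapes that could help.

I am unsure whether eS10 will come off, but confident that it should not choose the samples untested. I would ask them to run RNA from each fraction and locate the subunit by its 18S rRNA peak, clear of 28S, before sending anything. They should then submit the peak and flanking fractions unpooled, with input, from all four gradients. We would remove sucrose by bead cleanup, digest with trypsin and quantify by data-independent acquisition. I would list proteins that reproducibly track 18S and the bulk of small-subunit proteins, describing them as candidates for EDTA-resistant association.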